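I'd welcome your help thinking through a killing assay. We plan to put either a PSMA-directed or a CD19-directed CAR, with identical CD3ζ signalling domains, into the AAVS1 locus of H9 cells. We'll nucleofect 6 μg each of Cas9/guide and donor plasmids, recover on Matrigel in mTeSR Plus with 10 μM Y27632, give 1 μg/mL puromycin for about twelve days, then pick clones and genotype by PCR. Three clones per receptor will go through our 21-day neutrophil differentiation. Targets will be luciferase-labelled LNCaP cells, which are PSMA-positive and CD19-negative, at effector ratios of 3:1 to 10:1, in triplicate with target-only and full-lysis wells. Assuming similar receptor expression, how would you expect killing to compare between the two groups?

I start with what the two groups share: parental line, insertion site, selection, differentiation and signalling domain. Neutrophils can use CD3ζ motifs through Syk, much as they use Fc receptor signalling, and only the PSMA receptor has a ligand on LNCaP cells.

Would background killing really cancel? Target-only and full-lysis wells lack effectors, so they don't capture innate neutrophil toxicity or disturbance of the loosely attached LNCaP cells. The CD19 group does capture both at each matched ratio. Any extra detachment after PSMA engagement could exaggerate killing if I washed the wells, but adding luciferin directly avoids that.

I also wonder whether equal cell counts mean equal numbers of competent neutrophils. Clones vary in maturation, and different binding domains can cause different tonic signalling despite similar expression. To hide antigen-specific killing, though, that would have to leave the PSMA clones consistently much less functional, or make the CD19 cells so active that few targets survive. Nothing here suggests either, and three clones per receptor should expose an unusual differentiation.

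I therefore expect the PSMA-CAR neutrophils to kill more LNCaP cells, leaving less luciferase signal at matched ratios, with killing generally rising from 3:1 to 10:1. The CD19-CAR cells should show lower, probably nonzero, background killing. I would read the excess over that control as PSMA-directed activity.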